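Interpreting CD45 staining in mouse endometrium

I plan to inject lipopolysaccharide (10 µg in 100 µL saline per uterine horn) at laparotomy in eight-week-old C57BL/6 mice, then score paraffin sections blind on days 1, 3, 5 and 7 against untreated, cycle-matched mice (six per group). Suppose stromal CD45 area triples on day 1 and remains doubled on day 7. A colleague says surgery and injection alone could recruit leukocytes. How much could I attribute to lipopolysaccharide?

CD45 is carried by essentially all leukocytes, so stained area tells you roughly how much of the stroma they occupy, whatever brought them there. Lipopolysaccharide recruits them through TLR4, but injured tissue also releases signals that draw in neutrophils within hours and macrophages over the following days. Your treated mice receive anaesthesia, a laparotomy, handling of the horns, a needle puncture and fluid as well as lipopolysaccharide. The untreated mice receive none of these.

Could the procedure be too mild to matter beside a threefold rise? That would require the injury to be slight or confined to tissue you do not score. However, 100 µL is a large volume for a mouse uterine horn and will distend it along its length, so avoiding the puncture site will not remove the problem. Day 1 falls within the acute response to injury, and repair macrophages can still be present on day 7. The procedure would push CD45 in the same direction as lipopolysaccharide, over much the same period.

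Your colleague is therefore right, and you could not assign any particular share to lipopolysaccharide. It probably contributes at this dose, perhaps most of the early rise, but your results would establish only that the whole procedure triples CD45 area on day 1 and leaves it doubled on day 7. Blinding and cycle matching cannot separate the causes.

Add mice randomised to the same laparotomy and 100 µL of endotoxin-free saline per horn, with identical anaesthesia and analgesia, at each time point. Use separate animals, since lipopolysaccharide can affect the opposite horn through leakage or systemic inflammation. The difference between lipopolysaccharide and saline is then the effect you want. For illustration, if saline gave twice the untreated area on day 1, lipopolysaccharide would account for half of the total increase.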